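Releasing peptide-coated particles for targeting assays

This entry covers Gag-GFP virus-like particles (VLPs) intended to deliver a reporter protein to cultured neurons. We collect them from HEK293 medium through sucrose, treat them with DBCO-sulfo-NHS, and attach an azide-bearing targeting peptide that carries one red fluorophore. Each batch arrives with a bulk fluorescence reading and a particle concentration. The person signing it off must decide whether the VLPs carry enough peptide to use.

Most people would divide total peptide by total particles and pass any batch with a high number. That can approve nearly bare VLPs. Extracellular vesicles (EVs) from the same culture can dominate amine-directed coupling, so that with simple dyes only a few percent of VLPs appear positive. The evidence comes from one production system, so check each peptide as follows.

1. Track particles by GFP and by scattering, and calculate f = 1 − VLPs/total. This estimates the EV share that the sucrose let through.
2. Determine peptides per particle, M, after subtracting a DBCO-free reaction, which accounts for peptide that merely sticks. Write down M/f, the load on each EV if VLPs received none.
3. Couple the peptide to EVs from mock-transfected cells and measure their load, E. This is the essential control, because it shows whether EVs can reach M/f. Keep EV concentration, reaction conditions and culture history the same, since each can affect loading.
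4. Calculate peptides per VLP as (M − fE)/(1 − f). Propagate replicate errors, because a small difference between large numbers may be noise. The estimate assumes that mock and co-produced EVs behave alike.
5. Image both channels for an independent check. Score green-only, red-only and double-positive spots, counting peaks over about 200 nm apart separately so that neighbours are not merged. Record double positives over all green spots. Compare intensities too, since apparently bare VLPs may hold tens of peptides.
6. Check the red-only share of spots against f. A match suggests that almost all EVs are coated, but only indirectly, because uncoated EVs give no signal.
7. Withhold release if the calculation and images both place the peptide on EVs. Consider EV delivery or genetic display of the peptide. Driving the reaction harder can raise M while leaving most VLPs undetectably coated.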